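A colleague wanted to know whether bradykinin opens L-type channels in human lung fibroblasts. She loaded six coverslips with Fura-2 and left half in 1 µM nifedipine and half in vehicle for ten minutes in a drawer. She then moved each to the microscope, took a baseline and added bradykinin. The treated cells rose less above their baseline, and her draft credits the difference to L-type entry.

The conclusion is premature, because nifedipine itself may have raised Ca²⁺ in the drawer, lifting the baseline or draining stores. Either would mimic block. Evidence for this in fibroblasts is thin, so she should check hers. First, she should apply 50 mM KCl, replacing equimolar NaCl. If bradykinin-responsive cells ignore it, L-type involvement is unlikely. Otherwise, she should image fresh coverslips for two drug-free minutes and throughout ten minutes of nifedipine, alongside vehicle runs. A drug-evoked rise disqualifies nifedipine as her test. If silent alone, it must reduce both the KCl and bradykinin responses.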